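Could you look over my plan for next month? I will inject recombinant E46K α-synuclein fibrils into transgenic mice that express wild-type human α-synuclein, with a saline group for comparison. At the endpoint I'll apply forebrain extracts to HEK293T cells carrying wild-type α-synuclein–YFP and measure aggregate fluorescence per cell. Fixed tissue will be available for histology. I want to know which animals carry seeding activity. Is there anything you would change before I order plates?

Keep your wild-type cells. Matching the reporter to the mouse goes wrong when E46K fibrils are passaged in E46K mice, whose brain seeds leave the E46K reporter at background and call for a full-length E46K,A53T line. Your mice make wild-type human protein, and after an E46K inoculum their brains do seed the wild-type reporter, so an added A53T mutation is unnecessary. Include a brain with histologically confirmed aggregates as your routine positive control, compare each animal with the saline group's background, and order the plates as planned.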